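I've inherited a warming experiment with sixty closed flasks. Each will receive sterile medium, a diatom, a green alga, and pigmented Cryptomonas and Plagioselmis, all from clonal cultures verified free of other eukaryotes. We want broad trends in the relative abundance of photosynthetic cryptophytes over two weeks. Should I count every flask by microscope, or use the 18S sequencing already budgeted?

Using reads means trusting a name to identify a functional group. That fails when a second population answers to the same name. In young zebrafish embryos, a marker for one brain region also stains the neighbouring pineal, making missing progenitors seem present. In reservoirs, cryptophytes without plastids probably hide among reads from photosynthetic genera even after CRY1 and Goniomonas are removed, so there the curve has to come from cells scored for plastids.

But the second population has to be in the water. My flasks will hold four known eukaryotes in sterile medium, and both cryptophytes have chloroplasts. There is nobody else to contribute those reads.

I'll use the sequencing, without plastid scoring. For each flask and date, I'll sum Cryptomonas and Plagioselmis reads, divide by total eukaryotic reads, and report the trend as relative read abundance.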